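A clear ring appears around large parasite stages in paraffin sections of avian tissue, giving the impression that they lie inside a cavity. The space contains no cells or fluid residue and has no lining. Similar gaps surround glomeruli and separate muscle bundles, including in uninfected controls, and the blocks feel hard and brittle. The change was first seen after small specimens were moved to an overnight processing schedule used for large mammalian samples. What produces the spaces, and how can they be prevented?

The spaces are almost certainly shrinkage artefacts from overprocessing. On a schedule meant for large samples, small pieces spend too long in absolute alcohol, xylene and hot wax. Parasite and host tissue contract by different amounts and pull apart, as do glomeruli and muscle bundles. The brittle blocks and affected controls fit this, whereas a real cavity would usually have a lining or contents.

To prevent the gaps:

1. Fix thoroughly. Give slices 2 to 3 mm thick 24 to 48 hours in at least ten volumes of 10% neutral buffered formalin, because underfixed tissue shrinks more in alcohol.
2. Shorten dehydration. Start with 20 to 30 minutes each in 70%, 80% and 95% ethanol, followed by two or three 20 minute changes of absolute ethanol. Roughly halve these times for pieces around 1 mm thick.
3. Limit clearing to two changes of xylene, about 20 minutes each.
4. Use three 30 minute wax changes at about 60°C, and embed promptly. Check the actual bath temperature, since overheating also hardens tissue.
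5. If the run must go overnight, use a delayed start with the cassettes waiting in formalin or 70% ethanol, so they do not sit in molten wax until morning.

To confirm the cause, split one well fixed specimen between the two schedules and compare the sections. If both show gaps, check wax temperature and reagent concentrations, then review fixation. Soft, greasy block centres mean you have shortened the schedule too much.

Reprocessing will not reverse the shrinkage in existing blocks, but they usually cut better after facing and soaking on wet ice for 15 to 30 minutes. Float sections briefly at 40 to 42°C, as hotter water can widen the gaps. Exclude the ring when measuring parasites, and avoid comparing sizes directly between schedules. For critical measurements, process any remaining wet tissue on the short run.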